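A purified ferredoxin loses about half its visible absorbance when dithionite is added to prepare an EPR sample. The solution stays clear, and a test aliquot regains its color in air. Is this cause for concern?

No, this is what you should see. Reduced ferredoxins absorb less visible light, and losing about half is typical, especially for a [2Fe-2S] protein. The clear solution and the return of color in air both indicate that the cluster is intact.

Go ahead and load the EPR tube anaerobically, then freeze it slowly from the bottom up so it doesn't crack. About 1 to 2 mM fresh dithionite in buffer near pH 8 is usually enough for 100 to 300 µM protein. Judge reduction above 400 nm, since dithionite absorbs strongly at 315 nm.

Expect a signal near g = 1.94. Start at 10 to 20 K, where both [2Fe-2S] and [4Fe-4S] clusters are visible, with about 1 mW of power, and check for saturation.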